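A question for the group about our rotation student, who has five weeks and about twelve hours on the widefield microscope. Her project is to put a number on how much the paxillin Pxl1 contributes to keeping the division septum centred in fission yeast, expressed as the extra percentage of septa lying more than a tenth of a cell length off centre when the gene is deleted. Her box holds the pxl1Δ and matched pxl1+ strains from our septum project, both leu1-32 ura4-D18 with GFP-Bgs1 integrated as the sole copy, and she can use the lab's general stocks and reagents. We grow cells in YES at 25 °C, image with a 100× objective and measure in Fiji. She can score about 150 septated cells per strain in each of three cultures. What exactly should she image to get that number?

The obvious experiment is to image the two boxed strains and subtract their percentages of off-centre septa. Sampling is adequate: with 450 cells per strain and illustrative frequencies of 20% and 2%, the counting error on the difference is about two percentage points, with the three cultures showing any further variation. Resolution is also ample, since a tenth of a typical 14 µm dividing cell is 1.4 µm. The shared auxotrophies should matter little in YES.

The shared GFP-Bgs1 is harder to dismiss. Bgs1 makes the primary septum and cooperates with Pxl1 in holding the contractile ring in place as septation begins. Here every Bgs1 molecule carries a tag. A slight loss of function could be invisible while Pxl1 is present yet increase ring sliding when it is absent. Matching the strains would not cancel such an interaction, and a normal-looking tagged control would not exclude it. The tag may be harmless, but the boxed pair alone cannot show that, and the requested number concerns Pxl1 in otherwise normal cells.

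Nothing in the measurement requires GFP, because Calcofluor stains septa directly. Untagged strains may already be in the general stocks. If the deletion is not, a cross to wild type and genotyping should typically take about two weeks, leaving enough time for imaging.

She should therefore image Calcofluor-stained pxl1Δ and matched pxl1+ cells carrying native, untagged bgs1+, growing exponentially in YES at 25 °C. For each of three cultures per strain, she should collect Calcofluor and transmitted-light images at 100× and score about 150 septated cells, counting those whose septum lies more than 10% of cell length from the midpoint. The result is the mutant percentage minus the control percentage, with an interval across cultures. Confidence in this design is high, whether or not the tag would have distorted the answer.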